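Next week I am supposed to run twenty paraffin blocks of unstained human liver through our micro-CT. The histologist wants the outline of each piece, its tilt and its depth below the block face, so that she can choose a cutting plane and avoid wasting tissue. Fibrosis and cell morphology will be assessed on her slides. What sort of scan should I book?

Unstained liver in wax makes me pause, because a basic scan misses sinusoids and nuclei. If I needed those, I would test an optimized paraffin core against a section, given how performance varies between labs, and consider freeze-drying spare fixed tissue if it fell short.

But she only needs to know where each piece lies. An ordinary paraffin scan shows that much, and the fine detail will come from her microscope. Days of scanning would not change her cutting plane, and reprocessing would destroy the very orientation she wants recorded.

I will notch one corner of each block as a landmark, mount it securely and choose a field that covers the whole piece. A short scan at low voltage with voxels of a few tens of micrometers should do. After confirming the outline on the first reconstruction, I will run the rest, measure depth and tilt from the block face, and send her three perpendicular views of each.

I am booking routine scans of the blocks as they are.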